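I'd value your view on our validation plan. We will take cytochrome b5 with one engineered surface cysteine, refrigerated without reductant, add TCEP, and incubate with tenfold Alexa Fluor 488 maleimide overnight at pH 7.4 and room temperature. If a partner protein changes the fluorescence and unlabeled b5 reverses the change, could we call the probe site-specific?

Consider how long your reagent has to find other targets. Whenever a preparation permits a second reaction, its products can join the signal, and a control aimed at a different error won't expose them. In unbuffered plant extracts, a precursor turns into phenylalanine and inflates the reading, yet recovery of added phenylalanine looks fine.

Your competition test is like that recovery test. It supports reversible binding, but b5 labeled on lysines passes it too, and your overnight conditions label lysines. You could claim one site while the cysteine carries hardly any dye.

That is because the cysteine can form a disulfide dimer that withstands TCEP. Give an aliquot 10 mM DTT for 30 minutes and confirm monomer on a nonreducing gel before treating the batch. Desalt well and label immediately, with fivefold dye for two hours. Then map tryptic peptides by tandem mass spectrometry, allowing for dye on cysteine, lysines and the amino terminus. Call the probe site-specific if only the cysteine is modified.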